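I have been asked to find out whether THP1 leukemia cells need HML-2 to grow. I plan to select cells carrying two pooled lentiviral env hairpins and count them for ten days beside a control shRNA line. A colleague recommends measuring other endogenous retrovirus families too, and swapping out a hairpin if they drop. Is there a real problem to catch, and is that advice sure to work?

Yes, the problem is real. In THP1 cells, an HML-2 env pool can pass a sequence search and still lower HERV9NC, HERVK3 and HERV4 RNA. That holds for one pool at minimum, so I need to test mine.

And yes, measuring will reveal a meaningful drop in the families I assay, given enough precision. I will run RT-qPCR on my validation cDNA for about five expressed families, distant ones included, comparing three biological replicates of each line. I need primers that cannot amplify HML-2, plus controls without reverse transcriptase. If the confidence intervals rule out a meaningful decrease, I can claim specificity within that panel.

Swapping hairpins is less certain. If another family falls, I will test the two separately and replace the offender if an equally effective hairpin spares that family. Nothing guarantees that I will find one.

I will therefore run the panel before the growth curves. While other families are down, any growth defect goes into my report as the result of a knockdown of several families, and I will not call it an HML-2 dependency.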